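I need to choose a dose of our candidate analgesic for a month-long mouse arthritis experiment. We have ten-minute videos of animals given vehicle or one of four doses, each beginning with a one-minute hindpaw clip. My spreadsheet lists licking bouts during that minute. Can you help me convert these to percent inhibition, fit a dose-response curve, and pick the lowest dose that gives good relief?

A curve fitted to those counts could select a dose that worsens pain. Licking can fall as pain intensifies, probably because paw shaking takes its place. Before fitting, rescore each video for shaking seconds during the clip and licking seconds in the five minutes after removal. Plot both against dose beside your counts. Reject doses that increase shaking and leave mice licking after vehicle animals have stopped. Fit inhibition only where licking declines without another pain behavior replacing it and the mice move normally, then choose from that range.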